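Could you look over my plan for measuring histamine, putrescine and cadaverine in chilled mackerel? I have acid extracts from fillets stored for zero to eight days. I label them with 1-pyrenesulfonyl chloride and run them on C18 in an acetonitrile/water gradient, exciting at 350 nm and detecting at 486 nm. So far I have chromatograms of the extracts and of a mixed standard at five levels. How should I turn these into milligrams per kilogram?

First run each amine alone, because your mixed standard cannot tell you which peaks belong to histamine. Putrescine and cadaverine give one each, but fully labelled histamine can give three widely separated peaks, apparently isomers. Integrating just one loses signal and biases the answer whenever its share changes.

Compare histamine with a reagent blank across the entire gradient. Look for two peaks well before putrescine and one just after cadaverine, although evidence for this pattern is limited and your column may differ. Keep those that grow with concentration and show excimer emission near 486 nm. If you have mass spectrometry, each should appear near m/z 640, the protonated, doubly labelled mass.

Next, adjust the gradient until cadaverine and its histamine neighbour have a resolution of at least 1.5, or cadaverine may read high. Then sum all confirmed histamine areas in every standard and extract.

Fish matrix can lower the response severalfold, so compare slopes in spiked mackerel and pure standards. If they differ, use standard addition before extraction and divide intercept by slope. Finish by checking recovery with independent spikes.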